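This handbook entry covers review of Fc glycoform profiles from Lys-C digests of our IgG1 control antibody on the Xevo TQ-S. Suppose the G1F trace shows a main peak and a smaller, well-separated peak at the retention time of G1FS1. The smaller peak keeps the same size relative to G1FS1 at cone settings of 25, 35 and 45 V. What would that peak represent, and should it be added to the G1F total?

1. Treat it as a probable in-source fragment of G1FS1. It aligns with that parent and is separate from native G1F. Its constancy does not clear it, because cone and offset tuning has no significant effect on this glycopeptide's fragmentation on the TQ-S.

2. Calculate F = D/(D + P), using the extra peak's area as D and the G1FS1 area as P. Examine other smaller glycoforms at that time, since F captures just one loss.

3. Reduce desolvation temperature, gas flow and capillary voltage jointly, tracking F and P. These lower the fragmentation, with the first two having more effect.

4. For the 4+ ion at 0.15 mL/min in 0.02% TFA, set 350–450 °C, 400 L/h and 3 kV. This makes fragmentation negligible while preserving m/z 138 sensitivity. Other LC conditions may behave differently, so for those, first test this group separately from cone and offset.

5. Reacquire once losses are negligible, and report the new profile. Adding a fragment peak to G1F would credit it with signal that belongs to G1FS1.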